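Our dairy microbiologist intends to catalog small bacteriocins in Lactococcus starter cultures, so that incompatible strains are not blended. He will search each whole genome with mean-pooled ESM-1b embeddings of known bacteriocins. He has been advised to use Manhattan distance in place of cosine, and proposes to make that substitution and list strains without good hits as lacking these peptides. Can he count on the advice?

No, he cannot count on it for Lactococcus until he has checked it. The advantage is known for microcins in whole E. coli genomes searched with mean-pooled ESM-1b. There, cosine can leave a true member out of the top five regardless of which other microcin is the query, while Manhattan or Euclidean distance retrieves about nine in ten. Even those results differ between labs, and the benefit has not been established for his organism or peptides. His plan needs a control search to choose the metric.

1. He should gather complete Lactococcus genomes whose bacteriocin genes are already confirmed. A small set of selected peptides would not reproduce the competition from the rest of a genome.
2. He should extract ORFs from all six frames, starting with a window of 30–150 residues and making sure that it covers his precursors. Annotated genes alone may omit them.
3. He should embed the ORFs and several queries, average over residues, and keep the original vector lengths. After unit normalization, Euclidean and cosine rankings are the same.
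4. For every query q and ORF x, he should compute Σ|qᵢ − xᵢ|, √Σ(qᵢ − xᵢ)² and 1 − (q·x)/(‖q‖‖x‖), sorting each list upward.
5. With self-matches excluded, he should note where each confirmed bacteriocin lands in each list.

When he moves to the starter cultures, he can plot the lowest 50 distances for each query and favor ORFs that stand apart in the top two for several queries. He should then look for the leaders and transport genes appropriate to that bacteriocin family, since closeness alone will admit many unrelated peptides.

If only cosine loses the controls from the top five, he should proceed with Manhattan as advised. If cosine does just as well, he can keep it. If all three lose them, he should examine his ORFs and embeddings and list no culture as lacking bacteriocins.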